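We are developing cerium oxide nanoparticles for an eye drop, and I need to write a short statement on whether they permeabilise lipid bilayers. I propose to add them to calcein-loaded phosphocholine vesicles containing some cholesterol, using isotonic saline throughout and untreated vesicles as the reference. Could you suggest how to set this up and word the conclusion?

A quick saline-only result could label the particles inherently damaging when the damage depends on their medium. In fluid phosphocholine vesicles, 10 nm citrate-stabilised gold causes rapid leakage together with NaCl, yet neither does much alone, so the untreated reference gives no warning. Salt dependence is unsettled for cerium oxide and your lipid mixture, and you should allow for it in the design.

Measure the osmolarity of the solution inside your vesicles, then prepare saline and NaCl-free sucrose to match, with the same buffer. Test a single vesicle batch in both, with and without particles, in triplicate. Monitor calcein at 494 nm excitation and 514 nm emission. Add 10% (v/v) Triton X-100, wait 30 minutes, and scale each reference-subtracted signal to that maximum.

Release confined to saline indicates salt dependence, whereas release in both media shows that added salt is unnecessary. Because sucrose lacks the ionic strength of tears, lead your statement with the saline percentage, give its NaCl concentration, and report the sucrose percentage in the next sentence.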